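X-ray scattering is supposed to map tissue components by their regular spacings. I've been reading that muscle set in Technovit 9100 resin can lose its collagen peaks while keeping shifted filament peaks. The loss is unexplained, but someone trusting the map would declare the collagen missing. My general note is that a preparation can change the balance between signals and still produce convincing data.

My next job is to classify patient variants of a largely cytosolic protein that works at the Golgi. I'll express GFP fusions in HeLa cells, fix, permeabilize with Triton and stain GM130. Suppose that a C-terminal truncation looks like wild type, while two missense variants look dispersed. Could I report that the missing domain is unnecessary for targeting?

I too would be judging a balance after chemistry had acted on it. My two components are Golgi-bound and soluble protein, and my treatment is fixative plus detergent. Only the pattern carries over from the resin. Here the soluble pool probably leaches away, which can leave a tiny bound remainder looking normal. I could clear a damaging variant.

The dispersed variants wouldn't protect me, since equally defective constructs can look quite different once fixed. They might even be falsely accused, because processing sometimes removes real localization. Findings differ among labs, so I need to check each variant before and after fixation.

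From fixed images I can write only that the truncation is detectable at the Golgi, with targeting efficiency unresolved. To go further, I'll image live cells at near-endogenous expression, define the Golgi with an independent dye, and divide its GFP signal by the whole cell's after background subtraction. I'll compare 20–30 cells per variant with wild type, across independent transfections.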